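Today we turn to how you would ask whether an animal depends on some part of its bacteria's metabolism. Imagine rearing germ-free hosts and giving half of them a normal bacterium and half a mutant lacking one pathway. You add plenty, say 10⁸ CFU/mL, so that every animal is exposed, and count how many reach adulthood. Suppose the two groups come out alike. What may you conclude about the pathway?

You may conclude that the mutant is adequate at that dose. To see why you must stop there, consider *E. coli* that cannot degrade fatty acids. Give it to *Aedes aegypti* larvae at 10⁸ CFU/mL and they develop as well as with the parent. Start from about 10³ and you get fewer adults than with the parent, even when the mutant multiplies and colonises normally. The mass of added cells probably supplies metabolites that cover the defect. Other pathways and animals might be open to the same trap.

So run both strains at both doses, with equal food and uninoculated controls, and plate your inocula to learn what you really added. If the parent fails at 10³, work upwards to the lowest dose at which it reliably succeeds. Compare adult yield within each dose, and count live bacteria in the medium and the animals. If the mutant is scarce, investigate growth or colonisation first. If it is plentiful and yield still drops, confirm by complementation.

For our imagined mutant, then, set up the small inoculum next, and withhold the word "dispensable" until that confidence interval also excludes a meaningful loss.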